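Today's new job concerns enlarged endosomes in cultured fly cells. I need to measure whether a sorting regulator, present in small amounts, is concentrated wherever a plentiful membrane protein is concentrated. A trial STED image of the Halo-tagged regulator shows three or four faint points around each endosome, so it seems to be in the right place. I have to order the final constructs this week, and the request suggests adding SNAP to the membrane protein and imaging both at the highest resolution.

Seeing the regulator's location does not mean I can correlate its profile. With partial dye labelling and so few molecules per STED spot, those points are mostly sampling luck, which would shrink Pearson's r. My order will therefore be Halo for the plentiful protein, since it tends to label better than SNAP, and GFP for the regulator. I will record GFP confocally, then trace the Halo outline by STED and compare intensities along it. The answer will only have confocal resolution. Evidence for preferring GFP is observational, so I will first check that faint cells give reproducible profiles.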